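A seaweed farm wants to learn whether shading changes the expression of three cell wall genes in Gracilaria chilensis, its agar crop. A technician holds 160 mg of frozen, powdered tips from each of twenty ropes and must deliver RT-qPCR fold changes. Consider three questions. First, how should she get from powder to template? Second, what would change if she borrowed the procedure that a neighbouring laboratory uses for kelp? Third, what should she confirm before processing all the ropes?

Agar-producing reds contain fewer compounds that interfere with RNA purification than browns do, despite their abundant polysaccharide.

First, she should therefore lyse the frozen powder promptly in guanidine, clear it, add ethanol, purify on a silica column and treat with DNase.

Second, kelp procedures usually use CTAB and lithium chloride, which suit phenolic-rich tissue. Here they would probably cut recovery fourfold or more and give less intact template.

Third, because species coverage is thin, she should test spare powder in triplicate for adequate yield and a 28S/18S ratio of at least 1.0.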